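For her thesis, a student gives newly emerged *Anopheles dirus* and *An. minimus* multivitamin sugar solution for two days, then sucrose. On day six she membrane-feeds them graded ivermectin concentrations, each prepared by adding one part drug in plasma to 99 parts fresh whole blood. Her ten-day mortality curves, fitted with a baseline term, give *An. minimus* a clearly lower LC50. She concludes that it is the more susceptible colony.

**When can such a comparison mislead?** It misleads when plasma is the meal, which weakens killing in *An. dirus* but strengthens it in *An. minimus*. Vitamins continued until fasting also inflate the *An. dirus* LC50.

**Does either apply here?** Neither does. Plasma merely carried the drug into a meal that was 99% fresh blood. Vitamins ended at 48 hours, which avoids most inflation and may aid control survival.

**What should she report?** She should give both LC50s as fitted, with confidence intervals, and keep her conclusion about these colonies.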